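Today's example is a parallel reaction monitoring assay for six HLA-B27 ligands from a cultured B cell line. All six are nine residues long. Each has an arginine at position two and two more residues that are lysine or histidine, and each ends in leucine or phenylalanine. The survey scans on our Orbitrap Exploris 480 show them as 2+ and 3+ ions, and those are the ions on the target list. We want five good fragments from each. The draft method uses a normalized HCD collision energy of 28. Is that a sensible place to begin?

Yes, it is. The best energy can drop to the mid-teens, even when you need five fragments, if a precursor's charge exceeds its count of arginines, lysines and histidines. The likely cause is a spare proton that helps the backbone break. So count with me. Each of these peptides has three basic residues, and none of our ions carries more than three charges. Every proton has a basic side chain to hold it, whatever sits at the C-terminus. The usual starting range of 26 to 30 applies, so we keep 28 and run the assay.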